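Choosing pockets for follow-up

Fisheries analysts naturally assume that compulsory tracking will record every return to harbour. They therefore split voyages wherever a position lies within a port. But transmitters sometimes stop reporting there, and two trips get counted as one long one.

Biochemists make a comparable assumption when they list only sites that fully match an antibody's target motif. The antibody also binds partial matches, so the list is too short, and a band can survive removal of its supposed source. In each case, a test fitted to the standard example disqualifies real exceptions.

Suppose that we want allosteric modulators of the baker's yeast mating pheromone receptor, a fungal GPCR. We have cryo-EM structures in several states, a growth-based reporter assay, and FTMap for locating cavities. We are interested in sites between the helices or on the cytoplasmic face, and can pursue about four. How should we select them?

The customary test, 16 probe clusters, would be our port record or full motif. Real pockets falling short would go untested, making the receptor seem to offer little beyond its pheromone site.

That threshold comes from soluble proteins. In well-studied GPCRs, potent allosteric ligands occupy hot spots of just 7 to 13 clusters, probably partly because pockets compete for probes. Suspect the same in this distant relative, and proceed as follows.

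1. Isolate the seven-helix domain and rebuild missing side chains.
2. Run FTMap and FTSite on every state, keeping pockets in either top three.
3. Sum hot spots within about 5 Å in a shared cavity, and rerank before rejecting any.
4. Confirm that the procedure finds known modulator sites in other GPCRs.
5. Set aside pheromone and lipid sites, then test compounds against the best candidates, including any below 16. Confirmed high-affinity binding at a pocket below 16 would show that the threshold fails in this receptor too.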